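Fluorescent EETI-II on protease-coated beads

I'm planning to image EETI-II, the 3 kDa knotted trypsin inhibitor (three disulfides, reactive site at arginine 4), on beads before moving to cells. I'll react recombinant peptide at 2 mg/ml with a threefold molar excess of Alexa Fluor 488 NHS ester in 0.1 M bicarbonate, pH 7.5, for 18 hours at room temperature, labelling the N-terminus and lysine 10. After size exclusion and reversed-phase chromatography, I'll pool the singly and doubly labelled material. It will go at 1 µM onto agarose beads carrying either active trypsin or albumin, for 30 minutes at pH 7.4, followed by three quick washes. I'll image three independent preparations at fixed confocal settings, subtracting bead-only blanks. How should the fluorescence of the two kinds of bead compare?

The first place signal could be lost is labelling, since each dye adds roughly a fifth to the peptide's mass. However, three knotted disulfides hold the fold, and pH 7.5 without reductant should leave them intact. NHS esters do not appreciably modify arginine 4, while lysine 10 lies outside the main binding loop. The N-terminus is nearer, but sits at the edge of the contact and carries the dye on a linker. Some affinity may be lost, but the parent binds at roughly nanomolar concentrations or below, so even a hundredfold loss would leave most sites occupied at 1 µM. Surviving the washes is the stricter test, but three quick washes should remove little of a tight complex, especially with rebinding inside porous beads. Any weaker doubly labelled species would mainly reduce brightness.

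On the bead, trypsin could cut the peptide and release its label. Yet this kind of inhibitor is cleaved only slowly at its reactive bond, and the disulfides keep the nicked chain together. Thirty minutes should cause little loss.

Fluorescence could also end up on albumin, which binds many dyes. Chromatography removes free dye, however, and Alexa Fluor 488 is hydrophilic, so weakly associated material and peptide in the pores should largely wash away.

The trypsin beads should therefore be clearly brighter in all three preparations, with albumin beads close to the blank. The exact ratio depends on active trypsin loading. That result would show that the labelled pool still binds trypsin, without establishing that its affinity is unchanged.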